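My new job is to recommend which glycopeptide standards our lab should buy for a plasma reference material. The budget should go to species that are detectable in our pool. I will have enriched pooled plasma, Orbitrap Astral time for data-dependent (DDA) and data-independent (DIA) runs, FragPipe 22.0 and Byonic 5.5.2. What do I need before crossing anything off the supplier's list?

I need to be careful about what "not detected" means. My reflex would be the default glyco-N-DIA workflow, but only a little over half of the DDA glycopeptide identifications reach its library. I could reject a standard whose natural counterpart we had already identified.

So I should search the DIA spectra themselves. Could I pass them to MSFragger as DDA? In practical experience, that returns next to nothing. Running DIA-Umpire first gives only about a quarter of Byonic's matches, while the library gives about half.

That settles it for Byonic. I'll acquire four replicates with 3 Th windows spanning m/z 955–1655 and 30% normalized collision energy. I'll search plasma proteins with up to two MS1-computed precursors per scan, at 10 ppm precursor and 20 ppm fragment tolerance. Hits must pass a 1% peptide false discovery rate in at least two runs.

Byonic overlooks roughly two in five library hits, so I'll consult both lists. I'll recommend buying the candidates whose peptide-containing glycan fragments and monoisotopic peaks hold up on inspection.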